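**Before you book ablation time**

An electrophysiologist might reasonably assume that a young rat's brain waves reverse polarity at the adult depth, or slightly shallower. In the anaesthetised pup's sensory cortex, they reverse much deeper. The layers are already of adult thickness, but immature connections leave a deep current source in charge.

A physiologist might equally assume that one warming chamber setting will bring any mouse to fever temperature. Yet the standard strain's setting overheats another strain, possibly because those mice are more active. In each case, outward resemblance invites reuse of a number that depends on inner workings.

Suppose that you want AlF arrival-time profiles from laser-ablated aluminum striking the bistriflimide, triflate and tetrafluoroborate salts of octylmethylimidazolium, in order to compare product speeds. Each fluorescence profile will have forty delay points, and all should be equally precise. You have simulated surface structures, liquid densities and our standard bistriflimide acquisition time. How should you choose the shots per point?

Our standard is your adult rat or familiar mouse strain. Adjusting it by simulated fluorine exposure is tempting, particularly as triflate shares its CF₃ groups, but leaves bistriflimide's reactivity in the estimate. You would expect half the signal from triflate and get about a tenth, which could hide a speed difference in noise.

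Use a measured yield for every anion. Relative to bistriflimide with the same cation, begin with r = 0.07–0.10 for triflate and 0.9–1.3 for tetrafluoroborate. These are empirical values, and triflate's deficit probably reflects competing chemistry. Confirm them here at about 42 J/cm², alternating with the standard. Then multiply the standard shot count by 1/r when signal shot noise dominates, or 1/r² when background does. Book roughly the usual count for tetrafluoroborate, and 10 or 100 times that, respectively, for your triflate.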